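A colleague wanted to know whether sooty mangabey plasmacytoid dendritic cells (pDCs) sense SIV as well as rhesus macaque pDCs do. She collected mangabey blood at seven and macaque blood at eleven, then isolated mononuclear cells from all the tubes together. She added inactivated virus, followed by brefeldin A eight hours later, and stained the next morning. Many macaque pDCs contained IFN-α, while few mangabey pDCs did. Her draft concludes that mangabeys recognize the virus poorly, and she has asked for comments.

The conclusion is premature, chiefly because secretion was blocked so late. Inactivated SIV strongly induces IFN-α within two hours in both species. Macaques keep expressing it, whereas mangabeys wind down. Staining detects only retained protein, so a cell that responded and finished before hour eight looks like one that never responded. The mangabey blood also waited four extra hours, which may have weakened it.

I would repeat the experiment as follows.

1. Isolate and stimulate each sample immediately, with equal handling times for the two species.
2. Preincubate 4 million cells/mL in 1 ng/mL IL-3 for 30 minutes.
3. Add inactivated virus at 3 µg/mL. Run unstimulated and microvesicle negative controls, plus 10 µM CL097 as a positive control.
4. Add 10 µg/mL brefeldin A two hours after stimulation in both species. This is the essential change. Earlier addition has not been validated.
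5. Harvest at 18 hours and report the IFN-α-positive percentage of live, lineage-negative, HLA-DR-positive, CD11c-negative, CD123-positive cells.

Background should stay below 2%, and CL097 should turn about half the pDCs positive in either species. With virus, expect about two thirds in macaques and two fifths in mangabeys, with wide variation among mangabeys and lower values for some strains.

Before calling any response deficient, measure IFN-α mRNA without brefeldin A at 2, 4, 8 and 18 hours. Fold induction is reference-normalized expression in stimulated cells divided by that in unstimulated cells. Strong early mRNA with weak staining should send her back to the block time.

The evidence on how much late blocking and delayed processing each cost is thin. She can compare blocks at 2, 4 and 8 hours on one draw, keeping a time that catches the briefest response, and test a held aliquot against a fresh one. The revised draft should describe response size and duration separately, because an overnight stain blends them.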